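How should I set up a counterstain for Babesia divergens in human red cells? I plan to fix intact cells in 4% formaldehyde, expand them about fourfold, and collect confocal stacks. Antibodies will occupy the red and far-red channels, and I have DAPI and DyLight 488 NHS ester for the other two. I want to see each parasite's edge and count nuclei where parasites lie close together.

Best answer. You need boundaries from a dye that labels proteins broadly. With a stain like that, the diluent can help determine the visible pattern, so the recipe that seems best for the labelling chemistry may not give the most useful picture.

In expanded Plasmodium falciparum, this dye highlights protein-dense organelles when applied in plain PBS. In 3% BSA, it outlines the red cell, parasite and nuclear membranes. The mechanism is unknown, so I can only suspect that Babesia behaves similarly. If it does, omitting BSA as a competitor would cost you the edges, and adjacent parasites might be counted as one.

Cut one gel in two and block both halves in 3% BSA for 30 minutes. Stain with 10 µg/mL dye for 2.5 hours in the dark, using 3% BSA/PBS for one half and plain PBS for the other. Wash, re-expand and compare single slices for boundary contrast, ignoring overall brightness. If the BSA half shows cell outlines and nuclear rims, adopt that diluent. Then try subtracting its NHS channel from DAPI before 3D segmentation, checking that nuclear interiors survive and that the counts match manual ones.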